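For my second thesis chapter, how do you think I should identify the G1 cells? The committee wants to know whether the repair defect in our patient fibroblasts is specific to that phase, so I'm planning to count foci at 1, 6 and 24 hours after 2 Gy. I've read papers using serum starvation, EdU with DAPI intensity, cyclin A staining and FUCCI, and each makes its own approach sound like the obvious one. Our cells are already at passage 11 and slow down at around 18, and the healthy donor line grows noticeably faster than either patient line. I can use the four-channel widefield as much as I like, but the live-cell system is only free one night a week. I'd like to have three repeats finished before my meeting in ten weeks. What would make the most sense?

I'd use EdU with DAPI intensity in asynchronous cultures. It needs no extra passages, works on your widefield, and classifies cells individually, so the different growth rates matter much less.

Add EdU 30 minutes before irradiation and leave it in until fixation, starting at about 1 to 2 µM to limit toxicity. An EdU-negative nucleus with 2N DNA has then avoided S phase throughout repair, whereas a short pulse before fixation would lose that history. EdU-negative 4N cells provide the G2 comparison you need to claim that the defect is specific to G1.

The main catch is that cells irradiated in G2 or mitosis can divide within hours and carry foci into your G1 bin, still EdU negative. This may affect your lines unequally. For the one- and six-hour points, include parallel irradiated and unirradiated coverslips with 50 ng/mL nocodazole from an hour before irradiation until fixation, checking that anaphases disappear and excluding mitotic cells. If the G1 defect persists, carry-over is unlikely to explain it. Skip the block at 24 hours, since prolonged arrest itself causes damage. G2 cells may also be scarce by then, so make six hours your main comparison between phases, with one hour as the early reference.

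Use your four channels for DAPI, EdU, gamma-H2AX and cyclin A, which independently confirms the G2 assignment. Set DNA gates for each line, include unirradiated controls at every time point, and aim for at least 100 G1 and 50 G2 nuclei per condition. Subtract background foci and express the remainder relative to one hour within each phase, since G2 cells start with roughly twice as many breaks.

Serum starvation or contact inhibition is useful as a supporting experiment for the 24-hour result, because it largely removes division, although it really tests G0. Cyclin A alone can miss early S cells. FUCCI would be best for following individual histories, but establishing it would use up your remaining passages and too much of your ten weeks.

Spend two weeks on a pilot while expanding and freezing all three lines, then run three independent repeats at matched passages over the next five. Seed the donor more sparsely so that all lines are similarly subconfluent at irradiation. That leaves three weeks for analysis and one failed run.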